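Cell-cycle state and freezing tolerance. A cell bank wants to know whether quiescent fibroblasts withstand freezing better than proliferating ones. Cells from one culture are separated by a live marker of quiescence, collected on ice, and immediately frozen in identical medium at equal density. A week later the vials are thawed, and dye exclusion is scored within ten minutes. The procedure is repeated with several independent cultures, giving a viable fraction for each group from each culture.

Analyze this experiment as a straightforward paired comparison. For each culture, divide the number of dye-excluding cells recovered by the number of viable cells frozen. Subtract the proliferating group's value from the quiescent group's, and report the mean difference with a confidence interval across cultures.

Labels assigned before a stress can mislead when cells spend hours or days responding to it at growth temperature. Many cycling cells may then enter quiescence, survive better, and narrow the apparent gap. Such experiments call for continued CDK2 imaging and separate treatment of the cells that switch.

Here the cells go from ice to the freezer and are scored minutes after thawing. Entering quiescence takes hours of active metabolism, and a week of frozen storage provides none. Each cell thus meets the injury in the state in which it was sorted, and tracking lineages would add nothing to the comparison.

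The resulting difference describes immediate membrane integrity after thawing. Whether the recovered cells attach and grow over the following days is a separate measurement.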